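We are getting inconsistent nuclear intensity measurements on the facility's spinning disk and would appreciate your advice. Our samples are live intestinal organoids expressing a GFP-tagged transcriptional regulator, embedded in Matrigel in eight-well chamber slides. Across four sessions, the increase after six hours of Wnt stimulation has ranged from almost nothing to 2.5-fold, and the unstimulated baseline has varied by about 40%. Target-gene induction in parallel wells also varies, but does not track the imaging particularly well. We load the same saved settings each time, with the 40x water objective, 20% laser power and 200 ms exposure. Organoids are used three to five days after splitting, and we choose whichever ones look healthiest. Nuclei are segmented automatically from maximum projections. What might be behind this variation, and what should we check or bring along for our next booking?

My best bet is that depth and maximum projections are distorting the measurement, on top of real variation between organoids. In order of likelihood:

1. Deeper nuclei look dimmer, and projections merge overlapping cells. Segment in 3D or single planes, subtract background, and keep to a consistent depth near the coverslip. Use a far-red nuclear marker, since GFP-based segmentation misses dim nuclei.
2. Organoid age and Wnt potency vary. Standardize the day after splitting, size and medium timing, and use single-use aliquots of one Wnt batch.
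3. Saved settings don't guarantee the same illumination. Warm up the system, set the correction collar, and measure a fluorescence standard each session.

Before booking, reanalyze your existing stacks using only shallow nuclei in single planes. If the sessions converge, the problem is mostly optics and analysis. If untreated baselines track the standard next time, suspect the instrument.

Bring coverslip-bottom slides with thinly plated organoids, including untagged, vehicle, Wnt and positive-control wells (about 3 to 5 µM CHIR99021). Follow the same ten or so organoids per condition at zero and six hours, with temperature and CO2 control, and top up the immersion water. A consistent CHIR response with variable Wnt responses points to the ligand.

If live measurements stay noisy, fix at six hours and image all the replicates in one session.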